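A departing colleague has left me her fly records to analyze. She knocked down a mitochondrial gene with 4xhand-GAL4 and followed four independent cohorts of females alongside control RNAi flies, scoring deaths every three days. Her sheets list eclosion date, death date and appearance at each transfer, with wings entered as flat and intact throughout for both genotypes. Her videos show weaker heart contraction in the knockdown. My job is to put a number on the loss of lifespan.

The driver makes me pause, because hand is active in the wing hearts too. When a knockdown blisters or tears the wings, as Stim or Orai knockdown does with this driver, flies may get trapped and die early. The remedy then is to clip all groups at eclosion.

That problem needs damaged wings, though, and her sheets show sound wings in both genotypes from start to finish. I have no reason to repeat this with clipped flies or to scale the effect down.

I will use the records as they stand. Age runs from each fly's eclosion date, and any escapes are censored. I will fit Kaplan–Meier curves by genotype within each cohort, take control median minus knockdown median, and report the four differences with their mean and confidence interval. The contraction measurements will go next to them. As with any driver, I will describe the result as the effect of knockdown in the cells that express it, and note that deaths were scored at three-day intervals.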